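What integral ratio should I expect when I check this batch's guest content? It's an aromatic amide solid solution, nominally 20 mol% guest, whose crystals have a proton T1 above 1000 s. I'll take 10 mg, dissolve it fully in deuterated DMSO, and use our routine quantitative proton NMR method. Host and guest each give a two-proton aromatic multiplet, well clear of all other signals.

Interference from water in the DMSO would be most people's first thought, but both multiplets are isolated.

That enormous T1 catches my eye, since slow recovery between scans starves a minor component of averaging. If I needed weak CP-MAS peaks from the intact crystals, I'd consider dry milling with anhydrous CuCl2 to shorten it.

However, such sluggish relaxation depends on a rigid lattice with little motion at the frequencies that relax protons. My tube will contain no lattice. Dissolved molecules tumble freely and typically relax within seconds, and dissolving the whole portion preserves its overall composition. I'll run the standard quantitative method with its normal delay. If the nominal content is right, the guest and host integrals should stand at one to four.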